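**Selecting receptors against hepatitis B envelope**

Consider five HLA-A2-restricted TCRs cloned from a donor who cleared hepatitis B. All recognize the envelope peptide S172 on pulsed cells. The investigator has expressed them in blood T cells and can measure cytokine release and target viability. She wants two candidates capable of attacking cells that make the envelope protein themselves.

The decisive step is to assemble targets differing in both envelope abundance and cellular origin before judging any receptor. A suitable panel comprises low-envelope HepG2.2.15, high-envelope HepG2-SML and HLA-A2-expressing HeLa transfected with full-length S, plus antigen-negative cells of each background.

HepG2.2.15 alone could condemn all five candidates, since an S172 receptor that ignores it may nevertheless kill HepG2-SML or infected HLA-A2-positive HepaRG. Sparse antigen meeting modest avidity is a plausible explanation, although the host cell may also matter. The evidence involves very few receptors. Varying expression in one line, then comparing lines at matched antigen and HLA levels, helps separate these causes.

TCR-positive effectors are titrated from 1:1 to 1:50, with both IFN-γ and viability recorded. A candidate is eliminated if it reacts without antigen, or misses a target that another S172 receptor recognizes specifically. Universal failure calls for more antigen and a different background. Survivors are ranked with the help of functional tests in CD4 cells and confirmed on infected liver cells, because HeLa establishes only that processing is possible.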